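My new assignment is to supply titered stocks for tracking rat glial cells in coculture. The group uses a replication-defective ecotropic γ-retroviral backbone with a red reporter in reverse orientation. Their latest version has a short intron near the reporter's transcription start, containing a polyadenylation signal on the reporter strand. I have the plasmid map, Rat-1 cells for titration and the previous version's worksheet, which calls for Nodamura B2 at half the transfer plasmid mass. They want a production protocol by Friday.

The natural move is to copy the worksheet, but that would carry over an additive that may now reduce titer. The previous vector benefited from B2 because its two opposing RNAs formed duplexes. This version stops the reporter transcript almost immediately, removing the reason for B2 while leaving any cost. B2 might interfere with packaging by binding the genome, though that is only a hypothesis.

My protocol will go as follows.

1. I'll verify that the intron splices in the genome's direction and sits 10–30 nucleotides past the reporter's transcription start. The signal must be trimmed to let genomic transcription pass. Splicing then removes the insert, allowing expression in the rat cells.

2. I'll look for splice sites flanking the packaging signal and favor a backbone without them, since they could cause missplicing.

3. I'll transfect only the transfer, packaging and envelope plasmids. This is the change that matters most. B2 stays on the worksheet for the previous version alone.

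4. I'll inspect the producers, expecting very little red, and collect the medium even if they look blank.

5. I'll apply dilutions to Rat-1 cells and use those giving less than 20% red cells. Units per mL are the red fraction times cells seeded, divided by mL of supernatant. Brightness matching the previous vector will indicate good splicing.

6. Because the B2 penalty rests on limited evidence, I'll gauge it here with three or more paired preps, equalizing DNA with empty plasmid. Any other additive gets its own test.

If the stocks are still weak, competing splice sites are my first suspect. Should the group move to VSV-G, spliced particles could also enter the producers and restart duplex formation. Limiting endosomal acidification might help then, but neither that benefit nor the B2 penalty is established for VSV-G γ-retroviral vectors, so I would test each.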